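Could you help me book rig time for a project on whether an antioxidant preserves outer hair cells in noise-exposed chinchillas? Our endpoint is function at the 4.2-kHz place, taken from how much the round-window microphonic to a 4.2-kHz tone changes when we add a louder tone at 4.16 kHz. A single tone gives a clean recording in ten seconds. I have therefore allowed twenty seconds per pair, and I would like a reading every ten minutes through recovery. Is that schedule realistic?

Hair cell currents around a tone's traveling-wave peak mostly cancel, so your difference will be roughly 18 dB below the single-tone response. With independent noise, equal quality at D dB down takes 2 × 10^(D/10) times longer per condition, or about 42 minutes per pair.

Move the louder tone to 4.2 kHz, since it determines the place, and lower the quiet one to 2 kHz. Subtract complex amplitudes at 2 kHz. At about 8 dB down, each pair needs just over four minutes, which fits. These estimates are thinly supported, so time a pilot before booking.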